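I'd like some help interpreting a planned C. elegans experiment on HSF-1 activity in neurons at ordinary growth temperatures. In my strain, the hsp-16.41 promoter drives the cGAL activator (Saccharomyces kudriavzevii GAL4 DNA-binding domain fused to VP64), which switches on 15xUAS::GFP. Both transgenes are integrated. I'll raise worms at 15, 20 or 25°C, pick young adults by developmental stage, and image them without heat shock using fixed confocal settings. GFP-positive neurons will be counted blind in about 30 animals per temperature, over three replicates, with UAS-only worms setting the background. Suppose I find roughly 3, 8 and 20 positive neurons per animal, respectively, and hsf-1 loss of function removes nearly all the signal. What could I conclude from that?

Let's follow the chain: HSF-1 activates the promoter, cGAL accumulates, and GFP builds up until a neuron crosses our threshold. The count rises nearly sevenfold across ten degrees, so we need to ask whether a later step could produce that rise.

The obvious candidate is the driver, since conventional Saccharomyces cerevisiae GAL4 works poorly in the cold. Losing the signal in hsf-1 mutants would not exclude this, because removing the input silences the reporter either way. However, our DNA-binding domain comes from the cold-tolerant S. kudriavzevii, and cGAL was built with it to work well from 15 to 25°C. To recruit 17 more neurons, we would probably need a severalfold change in gain, unless most cells sat just below threshold. Any remaining temperature dependence is likely to be much smaller.

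Next we can compare production with time. Transcription and translation run roughly twice as fast at 25°C, but reaching adulthood takes roughly two days there against four at 15°C. Since we match by stage and GFP is stable, these effects largely offset each other. GFP maturation takes roughly an hour, which is negligible beside either period.

Finally, our readout amplifies, stores and thresholds the signal. A neuron could be positive because of activity a day earlier, and a bright neuron counts only once however much brighter it gets. Twenty of about 300 neurons leaves plenty of room in the count, but sevenfold more positive cells need not mean sevenfold more activity.

We can conclude that HSF-1-dependent hsp-16.41 promoter activity occurs in neurons without heat shock and increases with growth temperature, reaching detectable levels in more neurons as worms are raised warmer. The driver is unlikely to explain that trend. We should describe it as activity accumulated up to young adulthood, bearing in mind that GFP-negative neurons may have activity below our threshold.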